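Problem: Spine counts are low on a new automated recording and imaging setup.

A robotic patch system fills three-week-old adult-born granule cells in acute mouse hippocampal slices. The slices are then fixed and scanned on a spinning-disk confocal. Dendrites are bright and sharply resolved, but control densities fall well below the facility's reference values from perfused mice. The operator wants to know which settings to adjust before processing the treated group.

Likely cause: Suspect the preparation before adjusting the microscope. Immature granule cells that are sliced, patched and filled can show little more than half their perfusion-fixed spine density. Newly formed spines may retract, although this is unproven, and longer exposures cannot reveal a spine that has gone. The spine gains known from CA1 slices concern unpatched neurons of another type.

What to do:

1. Confirm that the perfused reference matches your cells in age and dendritic layer, and image it on the same instrument.
2. Multiply its density by 0.56 to estimate what fills should give. Factors of roughly 0.4 to 0.75 are plausible from sampling error alone, and a different protocol widens that range.
3. Run a pilot with constant time since slicing, filling duration and fixation. Divide mean filled density by mean perfused density, and use that factor from then on.
4. Image labeled cells that the robot left unpatched in the same slices. If they fall below the perfused reference, examine slicing and fixation. If filled cells fall lower still, examine patching and filling.
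5. Compare treated fills only with control fills, and never pool them with perfused cells. Where both preparations are available, check that their treated-to-control ratios agree. A proportional loss preserves the ratio but shrinks the absolute difference, so calculate power from the smaller difference.
6. Test detection separately, using one marker at comparable brightness in both groups. A weak cytoplasmic label can miss spines that a spine-targeted label reveals. Counts that stay low in bright cells point back to the preparation.

Limits: The starting factor rests on thin evidence and applies most directly to ice-cold choline cutting with Lucifer yellow or neurobiotin fills. It is not established for mature neurons, other cell types, unpatched cells or dye injection into fixed tissue.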